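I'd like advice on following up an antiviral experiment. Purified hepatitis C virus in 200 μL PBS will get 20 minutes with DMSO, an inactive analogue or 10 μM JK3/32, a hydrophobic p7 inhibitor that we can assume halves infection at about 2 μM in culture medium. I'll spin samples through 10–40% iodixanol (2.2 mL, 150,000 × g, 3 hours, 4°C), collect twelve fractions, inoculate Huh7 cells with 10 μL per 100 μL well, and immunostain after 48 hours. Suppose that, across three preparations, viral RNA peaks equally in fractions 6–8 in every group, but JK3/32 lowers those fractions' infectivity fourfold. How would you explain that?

The first thing I would check is whether inhibitor could reach the cells in a useful amount. You load 2 nmol, and each fraction is about 200 μL. Spread evenly through the gradient and diluted roughly tenfold into the wells, that gives about 0.08 μM. Even if every molecule travelled into fractions 6–8, whether on lipid or as precipitate, the wells would receive only about 0.33 μM. With a simple inhibition curve and half-inhibition at 2 μM, that costs roughly 14% of infection, whereas a fourfold drop needs about 6 μM. Adsorption to tubes and tips only lowers the amount, so carryover into the medium cannot reasonably explain your result.

The other materials could also affect the virus. DMSO can perturb envelopes, PBS and plastic can cause particle losses, and iodixanol and centrifugation can reduce infectivity. However, all groups share these exposures, and equal RNA peaks at the same density argue against selective loss, gross lysis or a density shift.

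The compound's hydrophobicity matters more for interpretation. HCV particles are rich in lipid, and protein-free PBS offers no albumin to compete for the drug, so JK3/32 could accumulate in the particles and stay there during the cold spin. It could then inhibit a virion protein or subtly disturb the envelope without moving the RNA peak. The inactive analogue argues against a nonspecific membrane effect to the extent that it is similarly hydrophobic.

The likeliest explanation is that JK3/32 acts directly on the particles, reducing infectivity per genome about fourfold through retained drug or a lasting change. This fits a role for virion p7 in entry, but does not identify the target. I would next repeat the experiment with a JK3/32-resistant p7 variant, since losing the effect in that virus would tie it to p7.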